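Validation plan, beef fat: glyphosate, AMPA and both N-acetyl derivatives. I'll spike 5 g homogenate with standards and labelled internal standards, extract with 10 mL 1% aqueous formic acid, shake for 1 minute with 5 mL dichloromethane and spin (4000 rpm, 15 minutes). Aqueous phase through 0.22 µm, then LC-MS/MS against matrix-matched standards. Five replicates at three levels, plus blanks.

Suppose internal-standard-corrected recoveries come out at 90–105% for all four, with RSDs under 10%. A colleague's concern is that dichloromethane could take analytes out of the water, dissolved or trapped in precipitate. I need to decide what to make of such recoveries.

Your colleague's concern is easiest to judge by following the analytes through the tube. All four are very polar phosphonic acids that remain ionised in 1% formic acid, including the N-acetyl compounds. With 5 mL of dichloromethane against 10 mL of water, losing even 10% would require a distribution ratio of about 0.2. Theirs should be orders of magnitude lower. The solvent takes up lipid and settles underneath, leaving them in the water.

At the interface, precipitated protein could hold some extract, but fat contains little protein, and trapped liquid reduces the volume you recover without changing its concentration. Loss would require actual adsorption, which should be modest with so little solid, and the acid discourages metal binding. Any loss there or on the filter would affect the matching labelled standards equally. Your corrected recoveries therefore can't show that nothing was lost, but such a loss would cost sensitivity without biasing the result.

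The N-acetyl compounds could also hydrolyse to their parents while waiting for injection. That should be slow in cool, dilute formic acid, so it is unlikely to matter over a normal run.

I would accept 90–105% with RSDs below 10% as evidence that the method measures all four accurately and precisely in spiked beef fat at those levels, given clean blanks and adequate signal at the lowest one. Keep the dichloromethane step and report the figures as internal-standard-corrected recoveries. If your colleague wants a direct measure of loss, compare uncorrected peak areas from samples spiked before extraction with those from blank extracts spiked after filtration. I would expect little loss attributable to dichloromethane.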